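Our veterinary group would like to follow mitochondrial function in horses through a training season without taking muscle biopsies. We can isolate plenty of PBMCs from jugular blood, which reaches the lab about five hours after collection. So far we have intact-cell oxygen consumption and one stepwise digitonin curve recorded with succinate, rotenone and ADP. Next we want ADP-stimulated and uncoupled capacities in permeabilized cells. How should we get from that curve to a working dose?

Pick your dose by running the whole assay at several fixed doses and comparing ADP-stimulated capacity (P) with uncoupled capacity (E). Treat the peak of your curve only as an upper bound. In human PBMCs that curve is biphasic, and its maximum marks a dose that suppresses E. The evidence is from a single laboratory and concerns human cells, so you will need to check the pattern in horses.

1. Collect from healthy, rested animals and keep your five-hour delay throughout the project. Storage makes cells more vulnerable to digitonin.
2. Load each 2 mL chamber with at least 5 million cells/mL, because sparse suspensions can give low capacities.
3. Assign one dose per chamber, below your peak. The human series of 2, 3, 4, 5 and 6 µg/million cells is a starting point that you may need to shift.
4. Add the digitonin with pyruvate and malate, and allow about 15 minutes. Then supply saturating ADP, glutamate and succinate, and record P.
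5. Raise FCCP in small increments to find E. Skip oligomycin or cap it at 50 nM, since both it and surplus FCCP can lower E.
6. Finish with rotenone and antimycin A, and subtract the remaining flux from both readings.

Now plot P and E against dose. With insufficient digitonin, P lags because FCCP enters cells that ADP cannot. With excess, E slips below P, and eventually both decline. Look for the dose where they meet while still high.

Equine cells might have a real phosphorylation limit. If P levels off while E stays above it, take the lowest dose on that plateau. Adding detergent until E comes down would only manufacture agreement.

If healthy horses do show E close to P, flag later runs where either rate is under 80% of the other, and report any exclusions. Retest unusual animals at adjacent doses, and recalibrate whenever the digitonin lot changes.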